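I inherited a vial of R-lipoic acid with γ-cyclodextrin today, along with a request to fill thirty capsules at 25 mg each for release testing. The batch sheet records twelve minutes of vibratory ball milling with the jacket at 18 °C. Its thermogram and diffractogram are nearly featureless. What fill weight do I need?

I can't say until I know how much drug survived. This acid melts easily, and collisions can create hot spots even inside a chilled jar. Those featureless traces could look the same with a third of it gone. I'll assay several portions by HPLC, using an unmilled blend to check extraction. My fill weight is then 25 mg divided by the measured mass fraction of intact drug. If much is truly missing, I'll request a spray-dried or freeze-dried replacement and assay that too, because bigger fills would carry more of any breakdown products.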